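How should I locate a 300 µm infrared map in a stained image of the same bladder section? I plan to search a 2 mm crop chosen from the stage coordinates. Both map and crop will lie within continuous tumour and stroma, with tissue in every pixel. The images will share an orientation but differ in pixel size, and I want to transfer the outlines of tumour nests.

Best answer: You'll be ranking many windows on one score, so consider whether some could score highly for an unrelated reason and displace the true match. The usual score is mutual information between cluster labels, and its usual unearned advantage goes to windows that mix glass and tissue. It treats a tissue cluster over glass as agreement, which is why whole-slide searches call for restricted mutual information, with its penalty on tissue–background pairs.

That attraction requires some background, and neither your map nor your crop has any. The penalty would be zero at every position, making the two scores identical.

Resample to a common pixel size, run k-means with about eight spectral and ten stain clusters, and maximize plain mutual information across the crop. Look over the overlay as you normally would, and transfer your outlines.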